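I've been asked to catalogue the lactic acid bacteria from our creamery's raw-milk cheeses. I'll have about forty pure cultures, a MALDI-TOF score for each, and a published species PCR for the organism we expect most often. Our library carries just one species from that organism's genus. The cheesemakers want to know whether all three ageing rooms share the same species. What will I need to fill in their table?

Most people would copy down every name scoring at least 2.0 and let a PCR band confirm it. In *Streptobacillus*, that can fail: with only *S. moniliformis* in the library, a sister species can pass both tests. Shared peaks and the lack of a competing entry might explain the score, although the spectra could be too alike even with both entries.

The evidence covers one lineage and one Bruker library, and labs' results vary. For my cheese bacteria, it's something to check.

I'll sequence nearly full-length 16S from several high scorers and a confirmed control, then compare them with type strains. I won't use a 97% or 98% cutoff, which can merge species. If everything matches closely, those calls stand, though I won't have shown that the library rejects relatives. If an isolate branches away while the control matches, I'll build a housekeeping-gene tree suited to this genus, or calculate average nucleotide identity in both directions, using the 95–96% boundary.

The table gets genus names now and species names as sequences support them.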